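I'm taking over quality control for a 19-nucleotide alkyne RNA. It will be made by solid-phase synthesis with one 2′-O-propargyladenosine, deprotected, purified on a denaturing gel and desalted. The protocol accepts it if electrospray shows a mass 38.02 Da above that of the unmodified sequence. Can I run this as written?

A modified residue will be handled extensively before it is weighed, and handling can remodel anything that the modification has made reactive. Propargyl on adenosine N3 is such a case. It reads +38 crude but +28 after the gel, probably because the ring opens to a +56 formamide and then loses formyl. That product still clicks, although it is easily missed at 260 nm, and this protocol would reject it.

However, that chemistry needs the alkyl group on the ring nitrogen, where it makes C2 attractive to water. Mine is an ether on the sugar, placed there by the building block, and the adenine is ordinary adenine. Nothing activates the ring. I'll purify as written and accept the strand at +38.02.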